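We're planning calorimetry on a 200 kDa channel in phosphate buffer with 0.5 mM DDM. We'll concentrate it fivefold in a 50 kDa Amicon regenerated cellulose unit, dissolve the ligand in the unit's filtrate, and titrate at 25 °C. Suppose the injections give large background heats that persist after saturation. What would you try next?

I would look at the assumption that the liquids on the two sides of a filter differ only in protein. That is reasonable for salts, but an additive that assembles into larger particles may be held back to a degree that the filter's label won't reveal. The reason for this unpredictability hasn't been established.

In your unit, free DDM should rise to roughly 1.6 mM, while the filtrate falls below the starting level. Cell and syringe would then be mismatched. That could contribute heat which you might blame on nonspecific binding, although it needs testing.

You can't choose a better unit by comparing the 70 kDa micelle with the cutoff. Dilute DDM accumulates on 50 kDa cellulose and on 30 kDa PES, but goes essentially straight through a 50 kDa Vivaspin PES device. Try that one, keeping the starting DDM at 0.5 mM, because retention can also change with concentration.

Spin buffer alone first, and assay the feed, retentate and filtrate. The concentrations should be similar and the amounts should balance. Abundant protein may increase retention, so assay the real retentate too, allowing for bound detergent. Then match the ligand solution to the free DDM level and repeat the titration.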